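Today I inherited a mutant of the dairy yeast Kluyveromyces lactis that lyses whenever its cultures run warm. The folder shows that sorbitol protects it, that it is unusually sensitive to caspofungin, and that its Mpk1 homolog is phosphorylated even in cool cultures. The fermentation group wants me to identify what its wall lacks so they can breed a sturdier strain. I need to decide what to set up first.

I should check digestion rate, glycerol content and dependence on glycerol synthesis before hunting for a missing polymer. The wall may already be reinforced and simply be carrying too much turgor. Sorbitol would help in either case, so the folder cannot settle this.

I'll put washed, exponentially growing cells in water at roughly 0.7 A600 and follow A600(t)/A600(0) with and without Zymolyase 20T. I'll start at 150 µg/ml and make sure that gives a readable curve for the parent. I'll also compare intracellular glycerol in both strains, unstressed and adjusted for density.

The causal test needs most care. In S. cerevisiae it takes deletion of both GPD1 and GPD2, so I must remove whatever counterparts this species has and verify that glycerol falls. Then I'll rescore lysis, drug sensitivity and kinase phosphorylation.

Sluggish digestion, surplus glycerol and relief would send me toward glycerol handling. Quick digestion, parental glycerol levels and no relief would justify wall analysis. The pressure explanation rests on one S. cerevisiae background, with turgor only inferred, so I need all three results to agree here.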